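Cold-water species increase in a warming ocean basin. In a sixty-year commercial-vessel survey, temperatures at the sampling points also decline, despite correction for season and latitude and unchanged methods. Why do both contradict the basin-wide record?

My best bet is that the ships' routes have moved into colder water. Commercial vessels follow trade, and correcting for latitude leaves longitude uncontrolled. At one latitude, a track can cross a cold current, an upwelling zone or a warm current, so a route shift could produce both the cooling and the extra cold-water species with no change in methods. Such gradients can dwarf sixty years of warming, enough to reverse the trend.

The other main possibility is that the sampled region really has cooled. A warming basin can contain cooling patches, as in the subpolar North Atlantic south of Greenland.

To separate them, map the samples by decade, then use an independent gridded product such as HadISST. For each region, fit temperature against month, latitude and year twice, using the sampled cells and months, then the full grid. If the year slopes differ, extract the long-term monthly climatology at each sample's position and refit. If those values decline over the survey, the sampling has moved, because a climatology contains no trend. Then examine the full temperature series at fixed points along the routes. A decline there indicates real regional cooling, and both effects may contribute.

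If routes are responsible, restrict the analysis to cells sampled in most decades, perhaps 2 degrees across, and use anomalies from each cell's monthly mean. Alternatively, model abundance with a joint latitude and longitude smooth plus season and year. Where early and late routes barely overlap, report separate trends for each route, since no model can reliably separate place from time there. While the temperature trends disagree, report the species increase for the sampled locations only, without attributing it to basin warming.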